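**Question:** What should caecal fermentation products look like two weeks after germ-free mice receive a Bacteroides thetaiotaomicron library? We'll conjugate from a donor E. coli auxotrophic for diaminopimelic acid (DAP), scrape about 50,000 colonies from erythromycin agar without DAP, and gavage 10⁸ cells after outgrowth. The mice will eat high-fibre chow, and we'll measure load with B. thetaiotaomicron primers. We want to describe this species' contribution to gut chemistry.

**Best answer:** Any prediction assumes that the partner used to make your library has gone, and you have only one means of getting rid of it. Bulk harvesting collects whatever is still alive, colony or not. In a habitat with no residents, a tiny starting share need not stay tiny.

From Bacteroides alone, expect more acetate, propionate and succinate than in germ-free mice. But E. coli that can grow in such mice commonly reaches 10⁹ cells per gram. It could shift acetate and succinate either way, or add ethanol, giving a believable profile that you would attribute to the wrong source.

The donor can survive antibiotic plates lacking DAP and turn up in the animals, unnoticed by your primers. Nobody knows how often, and residual DAP or cross-feeding is only a likely explanation. So plate the gavage culture aerobically, with and without DAP. No colonies from N library cells puts the culturable donor fraction below about 3/N, with 95% confidence. Clean plates from 10⁷ cells thus still allow roughly 30 donors per dose.

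That's why you should also test the mice, by shotgun profiling or at least E. coli qPCR, against germ-free, blank and donor-spiked samples. Verify positives with donor markers and culture, and if they hold, report both species' loads and describe the chemistry as that of a mixed exposure.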